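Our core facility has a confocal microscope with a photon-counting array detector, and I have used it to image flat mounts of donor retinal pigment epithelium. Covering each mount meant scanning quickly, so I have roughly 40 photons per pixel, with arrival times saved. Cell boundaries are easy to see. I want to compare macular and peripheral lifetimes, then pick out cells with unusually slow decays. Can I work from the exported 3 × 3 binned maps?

The usual route is to average those maps within each cell, but averaging preserves any bias in the sparse fits. Combining a cell's photons before fitting tends to give longer lifetimes, perhaps because enough late photons then define the slow decay.

Segment whole cells, trim their one-pixel borders and add up the unsmoothed histograms. With 300 photons or more, fit a maximum-likelihood biexponential and report τm = a₁τ₁ + a₂τ₂, normalizing a₁ + a₂ to one. Treat both regions identically and compare them within donors.

Don't select cells by their slow component, which repeats badly even in pooled fits. Use each histogram's phasor instead: g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where h(t) is the count at time t and ω is 2π times the laser's repetition rate.

Experience elsewhere is mixed, so check the offset on your confocal by subtracting map averages from pooled values for the same cells. Its size may depend on counts and estimator, so refit after randomly thinning to about 360 photons, and again with Bayesian fitting.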